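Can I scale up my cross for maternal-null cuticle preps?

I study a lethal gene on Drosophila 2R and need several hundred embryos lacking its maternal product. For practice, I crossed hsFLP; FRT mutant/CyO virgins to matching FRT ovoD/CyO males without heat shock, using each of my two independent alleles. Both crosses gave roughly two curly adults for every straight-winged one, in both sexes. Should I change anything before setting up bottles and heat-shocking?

Selection with ovoD depends on females surviving with the mutation on one homolog and ovoD on the other, because their ovaries are where the clones grow. Yours survive, so go ahead.

The scheme fails when that combination is lethal. This happens with grainyhead alleles and the common 2R ovoD chromosome, probably because the transgene disrupts grainyhead. Straight-winged adults are then essentially absent, and one must make clones over an FRT GFP chromosome and pick nonfluorescent embryos by hand. Your straight-winged flies make up a third of the adults, just as expected when CyO homozygotes die. Sorting by GFP would only add work.

Repeat the cross in bottles and heat-shock the larvae, starting at 37°C for one to two hours on two consecutive days. Collect straight-winged virgins. Mate them to wild-type males to examine maternal loss alone, or to heterozygous mutant males to remove zygotic function from half the embryos too. Keep some unshocked sisters to confirm that they are sterile, and prepare cuticles as usual.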